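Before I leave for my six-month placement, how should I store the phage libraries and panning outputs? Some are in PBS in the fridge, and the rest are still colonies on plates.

Get everything into the −80 °C freezer, ideally as both phage and bacterial glycerol stocks. Do the plates first, because they won't survive six months in the fridge.

For each panning output, scrape all the colonies into a few mL of 2YT with the selection antibiotic, adding 2% glucose if your phagemid uses a lac promoter. Mix thoroughly, add glycerol to 15 to 20%, and freeze at least two vials. Library aliquots should each hold at least ten times as many cells as the library has members. Grow any individual clones overnight and freeze them separately.

Spin the phage in PBS to remove debris, add sterile glycerol to about 20%, and freeze in single-use aliquots. Assuming these are M13, 50% glycerol at −20 °C also works if space is short. They often stay infective for months at 4 °C, but the displayed protein can degrade, so plan to reamplify outputs before panning again.

If you have time, miniprep some of each scraped pool and keep the DNA in a different freezer, so you can recover by electroporation after a breakdown. Titer the libraries now for comparison when you return, and leave a box map with a colleague.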